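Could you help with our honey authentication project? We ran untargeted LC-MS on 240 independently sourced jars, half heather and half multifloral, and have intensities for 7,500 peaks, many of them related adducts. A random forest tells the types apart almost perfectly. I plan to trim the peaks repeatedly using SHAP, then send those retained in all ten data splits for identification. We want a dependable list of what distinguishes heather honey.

A quick run could suggest that hardly any peaks distinguish these honeys. Correlated peaks substitute for each other, and one missed cutoff removes a peak from your consensus, even while classification stays excellent.

Start with averaged Gini importance, which tends to repeat better than SHAP. In each of your ten training sets, fit 20 forests with different seeds and validation subsets, and average their normalized `feature_importances_`. Sort the averages downward and retain peaks above the knee, the point farthest below the line connecting the curve's ends. Refit on those peaks for up to five rounds, recording median AUC and the peaks chosen in ten, at least eight, and any splits.

With honeys this distinct, a few peaks can preserve accuracy while useful ones disappear. If the best-scoring round leaves very few, look at earlier rounds.

Findings differ between laboratories, so compare Gini and SHAP selection frequencies on the same splits of your spectra. Check test AUC against the untrimmed model, and confirm the peaks in new jars, since repeatability alone does not establish authenticity markers.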